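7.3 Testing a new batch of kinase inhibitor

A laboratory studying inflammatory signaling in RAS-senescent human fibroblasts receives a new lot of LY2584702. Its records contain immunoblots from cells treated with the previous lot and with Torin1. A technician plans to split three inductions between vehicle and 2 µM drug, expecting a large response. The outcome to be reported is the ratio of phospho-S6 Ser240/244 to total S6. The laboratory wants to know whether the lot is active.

Expecting a large response is unsafe when the outcome is IL1A or IL1B. LY2584702 lowers those transcripts only slightly despite suppressing phospho-S6, so expectations taken from knockdown or mTOR inhibition leave such experiments underpowered. Here the outcome is the phosphorylation itself, which the compound blocks strongly, and the small design is appropriate.

Run each pair on the same gel, quantify within the linear range, and divide the treated ratio by the vehicle ratio. Accept the lot if suppression is consistent across inductions and comparable to that produced by its predecessor.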